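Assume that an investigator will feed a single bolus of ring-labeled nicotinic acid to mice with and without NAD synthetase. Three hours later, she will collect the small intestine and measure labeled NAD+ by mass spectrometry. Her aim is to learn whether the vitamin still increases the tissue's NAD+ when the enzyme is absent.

**What would her readout overlook?** It would miss the knockouts' increase, which consists of unlabeled NAD+.

**Would finding that increase identify the enzyme responsible?** No. Labeling shows whether the supplied ring was retained, which is evidence about the route only.

**How should she answer her question?** She should add vehicle groups and measure absolute unlabeled, labeled and total NAD+ per tissue mass. For each, she calculates mean(dosed) − mean(vehicle) within genotype, with a confidence interval. The change in the total tells her whether the vitamin worked.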